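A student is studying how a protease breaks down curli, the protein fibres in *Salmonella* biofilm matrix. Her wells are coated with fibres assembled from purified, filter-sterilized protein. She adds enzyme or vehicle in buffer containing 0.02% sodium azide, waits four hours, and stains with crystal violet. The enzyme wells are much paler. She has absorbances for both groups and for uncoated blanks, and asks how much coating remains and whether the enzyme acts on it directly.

Within the stain's linear range, absorbance is A = B + kM, where B is the blank, M is attached mass, and k is a constant. Subtracting B and dividing by the matched vehicle value cancels k:

Percent remaining = 100 × (A_enzyme − B) / (A_vehicle − B).

Loss beyond that in vehicle wells can have two sources: direct attack on the material, and a response by living cells. In an established biofilm, preservative azide cannot be trusted to eliminate the second. Silencing *Salmonella* there can take about 6% for 2 hours, with the dose set by following luminescence and reversibility checked by washout.

These coatings, however, were assembled from sterile, purified protein. They contain no cells, so the cellular contribution is zero at any azide concentration. The azide merely discourages contamination of the buffer, and 0.02% is appropriate for that job.

She should apply the formula to her existing replicates and report the mean and spread. The loss can be read as direct action on the coating, with no azide titration needed.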